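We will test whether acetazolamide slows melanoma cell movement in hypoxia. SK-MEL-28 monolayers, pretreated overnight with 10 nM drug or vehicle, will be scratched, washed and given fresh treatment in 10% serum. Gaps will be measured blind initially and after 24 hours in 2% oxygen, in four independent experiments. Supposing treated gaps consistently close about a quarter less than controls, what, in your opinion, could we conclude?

A scratch closes through both cell movement and cell division, so the first question is whether acetazolamide could leave fewer living cells to fill the gap. Carbonic anhydrases help hypoxic cells regulate their pH, which makes some effect on survival conceivable. However, 10 nM is only around the inhibition constants of the sensitive isoforms, and cultured cells generally tolerate concentrations a thousand times higher. In buffered, serum-containing medium at 2% oxygen, partial inhibition is very unlikely to kill enough cells to cut closure by a quarter. Loss on that scale would probably also show as thinning or rounding in the photographed monolayer.

Slower division deserves separate thought, because 10% serum permits growth throughout the assay. SK-MEL-28 cells take roughly a day or more to double, and confluence slows them further, so closure over 24 hours should come mainly from cells spreading and crawling inward. If division supplied, as a rough estimate, a quarter to a third of closure, the drug would have to stop nearly all of it to explain the result. That is implausible at this dose, even allowing for overnight pretreatment. A small contribution remains possible, and cell counts in parallel wells would measure it.

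The supposed result would therefore support the conclusion that 10 nM acetazolamide reduces SK-MEL-28 gap closure by about a quarter over 24 hours in 2% oxygen, most likely by slowing cell movement. Carbonic anhydrase inhibition is a plausible mechanism, although the experiment does not identify an isoform. Any further claim that the effect is specific to hypoxia would require the same comparison at atmospheric oxygen.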